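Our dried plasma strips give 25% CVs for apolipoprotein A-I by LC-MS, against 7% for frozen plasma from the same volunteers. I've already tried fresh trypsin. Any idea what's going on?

My best bet is uneven recovery from the strip, since apoA-I is lipid-bound and can extract poorly after drying. Check albumin and a second apoA-I peptide in your existing runs to separate the main causes.

- If both apoA-I peptides vary while albumin is steady, suspect extraction. Shake the cut strip in 1% sodium deoxycholate in 50 mM ammonium bicarbonate for 30 minutes, heat at 95 °C for 10 minutes, then digest with the strip still in the tube. Acidify and spin out the deoxycholate before injection.
- If albumin varies in step, suspect sampling. On glass-fiber lateral-flow strips, protein recovery can be much higher beside the red cells. Apply a fixed volume and extract one piece from about 5 to 20 mm beyond the red-cell edge, checking consecutive sections to confirm that window suits your device. Normalizing to total protein corrects remaining shared shifts, but keep the raw values, since it also erases real differences in total protein between people.
- If only one peptide varies, suspect methionine oxidation or incomplete cleavage. Switch to a methionine-free peptide with clean cleavage sites.

For the next run, dry 10 µL aliquots of one plasma pool on precut strip pieces. Extract five whole pieces each way, current and deoxycholate, alongside liquid aliquots. If both sets are tight, the problem lies in collection, cutting or storage.

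If scatter persists, add labeled full-length apoA-I before digestion and calibrate with plasma dried on the same strips. Heavy peptides won't correct digestion losses, and neither standard corrects for protein left on the strip.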